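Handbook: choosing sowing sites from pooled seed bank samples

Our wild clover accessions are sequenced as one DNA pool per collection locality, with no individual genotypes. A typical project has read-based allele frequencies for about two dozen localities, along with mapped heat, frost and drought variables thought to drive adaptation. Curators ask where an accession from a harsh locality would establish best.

Pooling yields one observation per locality, so even deep sequencing leaves few observations for untangling correlated climate variables.

1. Standardize variables, scaling destinations identically, so differences are comparable.
2. Run a latent factor mixed model for each variable alone, because joint estimation noise can outweigh double-counting.
3. Join the coefficient columns into B, covering L SNPs, to preserve cross-variable terms.
4. Score source-to-destination differences d as dᵀBᵀBd/L. Prefer small offsets, which indicate less mismatch.
5. Recalculate without each pool to expose fragile rankings, since this approach rests on simulations.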